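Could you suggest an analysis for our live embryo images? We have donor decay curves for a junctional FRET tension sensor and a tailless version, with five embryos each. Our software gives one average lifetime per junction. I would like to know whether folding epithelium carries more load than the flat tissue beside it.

Refit first, because that average probably includes autofluorescence. Estimate the fast lifetime from each whole field, fix it for individual junctions, and report only the slower component.

Then test your baseline. Truncated controls usually read shorter than sensors, but limited evidence from mouse nuclear envelopes shows that this can reverse. Compare means, confirm matching localisation, and check that the control stays steady across regions. Add a donor-only construct, which should read longest. Subtract the control only if it reads shorter and Rho-kinase inhibition moves the sensor towards it. Otherwise, establish force dependence and compare the sensor with itself between regions.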